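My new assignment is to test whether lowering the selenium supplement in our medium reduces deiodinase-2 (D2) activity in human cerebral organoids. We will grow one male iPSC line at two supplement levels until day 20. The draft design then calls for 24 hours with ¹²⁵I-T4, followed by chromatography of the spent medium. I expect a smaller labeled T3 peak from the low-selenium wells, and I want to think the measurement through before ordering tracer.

What stands out is that these organoids will be only 20 days old. Such young tissue can contain working D2 without putting any detectable labeled T3 into its medium over 24 hours. Both groups could read zero, and I would learn nothing about selenium. I need to break the tissue open and assay the enzyme there.

Age also dictates the harvest. D2 activity can rise almost threefold within five days, so both groups must be collected at the same age. I'll rinse them with cold PBS, sonicate on ice in 0.1 M PBS with 0.25 M sucrose and 1 mM EDTA, and run a protein assay. The tracer must be labeled on the outer ring and purified over LH-20 the day I use it.

For substrate I can rely on 0.5 µM T4 with 10 nM unlabeled T3. The latter is there to compete for deiodinase-3, although its benefit is unproven. I'll work out the rest on spare organoids, beginning with 200 µL reactions containing 75 µg protein, 100,000 cpm and 20 mM dithiothreitol, held at 37°C for 1–3 hours. Every run gets tissue-free blanks. For the workup, I'll try two volumes of cold methanol, centrifugation, and dilution of the supernatant with 20 mM ammonium acetate before radiochromatography.

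The pilot passes if product accumulates linearly, less than a fifth of the T4 is used, and T3 and iodide carry about equal counts. I should expect only about 1% conversion or less. A peak scarcely above the blank would send me to a fresh pilot at 1–2 nM T4, around the enzyme's Km. Both groups must then use that same concentration.

Allowing for the half of the label that becomes iodide, the rate is 2 × blank-subtracted T3 fraction of counts × total pmol T4 ÷ (mg protein × hours).

Sonication alters the enzyme's surroundings and its access to T4, so this won't be a rate for living cells. I'll rewrite the design to ask whether selenium changes D2 capacity in sonicates.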